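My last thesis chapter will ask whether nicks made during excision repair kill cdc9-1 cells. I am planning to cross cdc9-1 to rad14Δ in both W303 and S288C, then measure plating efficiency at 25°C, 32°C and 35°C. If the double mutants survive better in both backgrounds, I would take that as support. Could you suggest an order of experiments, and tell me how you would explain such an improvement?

Put a Cdc9 immunoblot and a RAD2 deletion ahead of any conclusion about nicks. Deleting RAD14 does appear to rescue cdc9-1, but the double mutant keeps its ligase at the restrictive temperature. Separately constructed strains can do the same, so agreement between your backgrounds would not exclude it.

Start with fresh tetrads, incubated for three to five days at 25°C, and score several spores of each genotype. Keep those isolates, because they are the ones you must blot.

Next, bring them to mid-log phase at 25°C, along with wild type and cdc9-1. Give each culture three hours at 35°C, and give a parallel culture three hours at the temperature where survival improves. Probe for ligase and a loading control. More ligase in the double than in the single mutant means the pathway claim must be withheld. Equal depletion means you continue with the genetics, as a bypass suppressor would escape the blot.

Then test rad2Δ. Unlike RAD1 and RAD10, which also work in recombination, RAD2 gives a clean test of excision repair. Its loss does not rescue cdc9-1, and that argues against your hypothesis.

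As for why the ligase persists, the cause isn't established. The cdc9-1 mutation destabilizes the genome, so cells might acquire a suppressor that stabilizes the enzyme. Alternatively, losing RAD14 might itself raise ligase levels. Begin by adding back RAD14, backcrossing and sequencing the conditional allele. Suspect a suppressor if rescue persists after add-back and segregates away from the deletion. Suspect the deletion if rescue tracks with it and add-back abolishes it.

Neither explanation changes the checks you need, since either way the cells have the protein you meant to remove. Argue for a pathway role only if ligase remains depleted, another pathway deletion rescues and add-back reverses the effect. If ligase persists, write the chapter around rescue associated with restored protein.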